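At 760 nm, a leaf frozen in liquid nitrogen seems to show only photosystem I fluorescence. In fact, photosystem II has a long emission tail that reaches the same detector. Unless its share is estimated, energy transfer between the two photosystems comes out too high.

On a cytometer, the inhibitor trans-Ned 19 can shine into the GFP channel even with the ultraviolet laser off. Negative cells then pass as positive, unless each dose gets its own threshold from treated negative cells.

Both instruments pool two light sources under one name. Keep that in mind for requests like this one.

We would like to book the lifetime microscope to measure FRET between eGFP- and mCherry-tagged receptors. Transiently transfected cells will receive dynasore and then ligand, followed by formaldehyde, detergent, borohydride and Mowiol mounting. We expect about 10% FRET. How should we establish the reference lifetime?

Here too, a second substance could be sharing the channel. Dynasore, like Ned 19, is a fluorescent inhibitor, and as in the leaf, stray emission inflates apparent transfer. It can withstand your processing and permeate the mountant, making eGFP read about 0.7 ns instead of 2.0. The cytometrist's remedy does not carry over, however. Lifetimes mix according to photon share, which differs from cell to cell, so a treated donor reference is an unreliable correction.

Severity may vary between protocols, so please bring mounted cell-free, untransfected and donor-only samples first, with drug and vehicle. Divide drug-dependent counts in untransfected cells by total counts in expressing cells. A share of 15% would mimic your whole effect, so replace the drug unless yours is far lower. Then use donor-only references in every row, and ask us to verify that acceptor anisotropy falls when lifetime does.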